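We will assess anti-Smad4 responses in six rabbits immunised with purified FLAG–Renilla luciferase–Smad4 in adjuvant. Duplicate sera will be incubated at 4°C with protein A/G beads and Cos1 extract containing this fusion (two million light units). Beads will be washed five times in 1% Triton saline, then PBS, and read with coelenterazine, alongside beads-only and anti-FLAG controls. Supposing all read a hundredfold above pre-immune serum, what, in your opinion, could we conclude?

Your luminometer reports active Renilla luciferase retained on the beads. Any antibody that binds protein A/G and grips any part of the fusion can put it there, whether it recognises Smad4, luciferase or FLAG.

Non-specific sticking or pre-existing cross-reactive antibodies could retain some fusion, but these are unlikely to explain a hundredfold rise. The washes are thorough, and the beads-only and pre-immune readings measure those backgrounds.

Antibodies induced against the tags are a much bigger problem, because the rabbits received the same fusion that you are using as the probe. Renilla luciferase is a roughly 36 kDa foreign protein delivered in adjuvant, whereas Smad4 is highly conserved among mammals and may be partly tolerated. I would expect a strong anti-luciferase response in every rabbit, perhaps with anti-FLAG as well. Some antibodies might inhibit the enzyme, but a polyclonal response should capture plenty in active form. If background were roughly a thousand light units, capturing just 5% of your input would give the hundredfold rise. Thus, with no Smad4 antibodies at all, you could see six strong positives, low pre-immune and beads-only readings, and a working anti-FLAG control.

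You could conclude that all six rabbits made antibodies to the fusion, but not that any responded to Smad4. To find out, retest the sera against Smad4 fused to an unrelated reporter, such as firefly luciferase, without FLAG or the shared linker, or use untagged Smad4 in an ELISA. Run FLAG–Renilla alone to reveal the tag response, though subtracting one large signal from another will not reliably isolate the Smad4 component. If you must keep the present probe, pre-absorb the sera with excess non-luminescent FLAG–Renilla until tag-only capture reaches background, then check that free Smad4 competes away the remaining signal.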